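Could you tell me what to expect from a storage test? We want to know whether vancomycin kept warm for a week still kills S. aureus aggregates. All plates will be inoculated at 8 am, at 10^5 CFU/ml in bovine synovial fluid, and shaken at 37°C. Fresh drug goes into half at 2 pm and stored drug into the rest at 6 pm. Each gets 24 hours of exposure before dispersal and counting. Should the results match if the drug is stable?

Your two groups will have been developing for different lengths of time when they meet the drug. Whenever a target changes with age, treating groups in succession mixes a difference between targets into the difference between treatments.

The fresh drug arrives at 6 hours, when aggregates typically span 5–30 µm. The stored drug arrives at 10, and clumps can be visible by about 9. The bacterial load may have risen too. So the results needn't match even with perfectly stable vancomycin. If the older cultures are harder to kill, you would wrongly blame storage.

Decide which aggregate size you want, and add both preparations together when the cultures reach it. Don't take my hours on trust, because findings vary among labs. Using your own isolate, fluid lot and plates, inspect for clumps and image with SYTO 9 before, at and after 6 hours. For the microscopic model, dose when most cells are in 5–30 µm aggregates and no clumps can be seen, and count dispersed parallel wells at that moment. Infected joints can contain visible clumps as well, so repeat the paired comparison at that stage before saying that stored drug retains its activity against aggregates in general.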